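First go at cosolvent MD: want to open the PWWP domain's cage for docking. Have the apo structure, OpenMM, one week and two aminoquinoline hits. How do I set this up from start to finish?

I'd run 5% v/v pyridine as a soluble stand-in for your hits, 5% isopropanol separately, and a water control. Aim for five 100 ns replicas each, roughly three to five days on one modern GPU.

On day one, repair the structure with PDBFixer and check protonation. Use ff14SB and TIP3P, with GAFF2/AM1-BCC probes through openmmforcefields. Pack with Packmol, allowing 12 Å padding and 0.15 M NaCl.

Use PME, a 10 Å cutoff, LangevinMiddleIntegrator at 300 K and a Monte Carlo barostat at 1 bar. HBonds constraints and 3 amu hydrogens allow 4 fs steps. Minimise, equilibrate for 1 ns with protein heavy atoms restrained, then run 5 ns unrestrained before production. Check early that the probes stay dispersed and the fold holds.

Aromatic probes, even protonated ones, can stack, leaving fewer free to open the cage. If stacks persist, add an uncharged virtual site at each ring centre, with a Lennard-Jones term acting only between those sites. Start from Rmin = 12 Å (σ = 10.69 Å in OpenMM) and ε = 0.0001 kcal/mol, then recheck mixing.

Align on the protein core, then track the cage aromatics' side-chain torsions, ring separations and pocket volume, ideally against a ligand-bound PWWP structure. Cluster open, probe-occupied frames on the cage residues and keep about ten. If nothing opens by day three, switch the remaining time to metadynamics on the blocking residue's torsions.

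Leave the last day for docking. Minimise each snapshot before removing the probes, so the cage stays open. Dock both hits neutral and protonated, since these cages favour cations and aminoquinoline basicity depends on the isomer. Keep receptors that stack both inside the cage and rank them above similar decoys.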